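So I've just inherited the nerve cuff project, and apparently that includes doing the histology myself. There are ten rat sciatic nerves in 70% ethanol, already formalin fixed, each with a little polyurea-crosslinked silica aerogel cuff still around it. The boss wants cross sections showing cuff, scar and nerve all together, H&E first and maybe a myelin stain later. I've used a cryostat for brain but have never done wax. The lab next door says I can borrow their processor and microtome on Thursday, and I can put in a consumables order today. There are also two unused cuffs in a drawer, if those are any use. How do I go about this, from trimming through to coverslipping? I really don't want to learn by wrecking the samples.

Leave the cuffs on, and plan to mount the sections on glass slides coated with egg albumin. This aerogel survives wax processing and cutting, but readily lifts off Superfrost, silane and poly-L-lysine slides early in staining, leaving a gap where the cuff was. Albumin can hold it through H&E, but confirm that with your own cuffs.

Use Thursday to rehearse with the spares, ideally around scrap nerve or muscle fixed today. Follow with one real nerve, then the other nine, which will keep in 70% ethanol.

Order plain glass slides, Mayer's egg albumin, cassettes, biopsy pads, molds, paraffin, disposable blades that fit their microtome, ethanol, xylene, hematoxylin, eosin, bluing reagent, resinous mountant and coverslips. Beforehand, soak a piece of spare cuff in ethanol and then xylene to check for swelling or softening. If xylene harms it, test a substitute.

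- Trim with a fresh razor, leaving 1 to 2 mm of nerve beyond the cuff and all the scar. Ink the proximal end and label cassettes in pencil.
- Process through 70%, 80%, 95% and three 100% ethanols, two xylenes and three waxes at about 60°C, for 45 minutes each. Use vacuum if available, and ask a neighbor to supervise the first run.
- Embed the nerve standing on end, holding it until the wax grips.
- Trim in to the cuff, chill the face on wet ice, and cut slowly at 5 µm. Keep your hands clear and lock the wheel when handling the block.
- Smear the slides very thinly with albumin, since excess takes up eosin. Float sections at 40 to 42°C, collect plenty of spares, dry overnight at 37°C, and bake for 30 minutes at 60°C.
- In a hood, dewax in two 5 minute xylenes and rehydrate through 100%, 95% and 70% ethanol to water. Give hematoxylin 3 to 5 minutes, rinse, differentiate briefly if using Harris, blue, rinse, and give eosin 30 to 60 seconds. Dehydrate, clear in xylene and coverslip before the slide dries.

Check that the practice cuff is present before dewaxing and after coverslipping, to tell cutting losses from poor adhesion. If the cuff shatters, try a fresh blade and 8 to 10 µm, then tape transfer. If that fails, send the unprocessed nerves for resin embedding.

Luxol fast blue or myelin basic protein immunostaining will work on the spare sections, but test one first to see whether the cuff stays on. Accurate myelin thickness needs osmium and resin.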